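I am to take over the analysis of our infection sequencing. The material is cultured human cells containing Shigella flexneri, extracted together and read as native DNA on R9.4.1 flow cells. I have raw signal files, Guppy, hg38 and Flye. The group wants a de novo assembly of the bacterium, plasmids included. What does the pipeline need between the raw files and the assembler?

My instinct is to remove whatever maps to hg38 and assemble the rest. But failing to map doesn't make a read bacterial. In this system, that route turns human repeats into false plasmids and leaves the chromosome knotted up with the biggest plasmid. I need a positive reason to admit each read, and Dam methylation gives me one, because Shigella has the enzyme and human cells don't.

That affects the very first job. I'll basecall with Guppy's all-context modification model to get 6-methyladenine calls, and make sure the tags survive every file conversion.

Next I'll align to hg38 and drop the reads that map. I must think of what's left as candidates, and not quote their number to anyone as bacterial depth. If the pool is unwieldy, random subsampling is no answer, as I'd just have less of the same mixture.

Then comes the step that matters most. For each candidate, I'll find the Dam recognition sites in the read's own sequence and keep the read if at least one has a 6-methyladenine call. That takes no Shigella reference. I shouldn't be alarmed if something like nine-tenths of the pool goes, since the rule works even then. Nor should I call the rejects all human, because short or site-poor bacterial reads are less likely to pass.

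Could I use Dcm instead? Shigella has that mark too, but its calls don't usefully separate unaligned reads, whereas Dam calls hold up.

Finally, the retained reads go into Flye. I can expect a chromosome and plasmids consistent with the known genome, and I'll tell the group that the chromosome may come in a few pieces whose orientation is uncertain.

So the order is settled: call modifications, subtract the host, select on Dam and assemble. I'll queue the basecalling first.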